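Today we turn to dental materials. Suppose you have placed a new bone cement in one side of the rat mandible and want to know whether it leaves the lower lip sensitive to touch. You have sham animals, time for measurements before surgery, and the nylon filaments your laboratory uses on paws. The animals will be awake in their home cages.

Get filaments reaching 40 g before you begin. You will reach the lip by teaching each rat to stand and nibble continuously from your fingers, and a rat busy eating typically withdraws at around 16–32 g. Stop at 15 g and many animals will look identical. Confirm your range before operating.

Then follow each side against its own starting value and the shams. The untouched side may grow less responsive, making harmless cement look painful. That drift is known only from limited nerve injury work, so look for it in your own curves.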